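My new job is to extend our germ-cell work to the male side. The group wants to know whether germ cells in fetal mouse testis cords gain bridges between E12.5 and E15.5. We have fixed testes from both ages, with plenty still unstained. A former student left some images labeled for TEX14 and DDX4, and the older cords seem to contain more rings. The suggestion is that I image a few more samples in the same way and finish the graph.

Before adding samples, I need to know whether TEX14 finds bridges equally well at both ages. In fetal mouse ovaries it builds up after bridges form, covering only about half at E12.5 and most by E14.5. Those fractions are not established for testes, so I cannot borrow them as corrections, but a similar lag could explain the extra rings.

I will stain fresh sections for RacGAP, TEX14, DDX4 and a membrane marker, using z-steps of at most 0.5 µm. Keeping TEX14 switched off in the viewer, I will count RacGAP rings or bars linking two germ cells, checking in three dimensions to exclude remnants. Only then will I score TEX14, accepting patches as positive. Insisting on both markers would lose the same young bridges.

For each testis, bridges per germ cell will give abundance, and the TEX14-positive share will give maturity. If only that share rises, I am seeing maturation. If it is high at both ages, the lag matters little here. Meanwhile, I will label the old counts "TEX14-positive bridges."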